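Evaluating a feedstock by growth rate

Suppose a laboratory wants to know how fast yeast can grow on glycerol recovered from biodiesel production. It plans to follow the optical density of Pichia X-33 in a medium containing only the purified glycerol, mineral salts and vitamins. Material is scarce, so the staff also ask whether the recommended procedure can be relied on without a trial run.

Two points need no trial. X-33 grows more slowly when synthetic complete medium lacks histidine, and its ancestor Y-11430 is the proper wild-type reference for the lineage. Slow growth could therefore be wrongly blamed on the feedstock.

Whether histidine helps in defined glycerol medium, and at what dose, does need testing. Grow small replicate cultures of both strains with and without it, comparing lags and exponential slopes of ln(OD) against time. Unless X-33 shows no benefit, evaluate the glycerol with histidine present and report the addition.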